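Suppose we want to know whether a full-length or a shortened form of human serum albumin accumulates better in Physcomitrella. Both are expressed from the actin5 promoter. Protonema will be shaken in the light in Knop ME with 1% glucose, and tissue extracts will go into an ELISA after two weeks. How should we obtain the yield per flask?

A quick verdict could blame the protein for a low yield caused by its medium. Yield equals tissue mass, M, times measurable product per gram, C. For one actin5 line, and possibly ours, two weeks on glucose leaves M without detectable gain and reduces C to about C/15. Yield therefore becomes roughly MC/15, so omitting glucose protects product at no apparent cost in growth.

The auxin NAA raises C in that line but can reduce M, so judge it by MC. We will compare both forms without sugar, each with and without 10 µM NAA.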